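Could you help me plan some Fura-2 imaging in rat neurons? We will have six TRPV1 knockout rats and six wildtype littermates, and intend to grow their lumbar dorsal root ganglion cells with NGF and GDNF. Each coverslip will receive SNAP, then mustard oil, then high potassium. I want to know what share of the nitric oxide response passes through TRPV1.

The standard calculation treats everything missing from the knockout as TRPV1's share, but that can include TRPA1's share too. In unsensitized mouse cultures, TRPV1 deletion nearly wipes out slow, TRPA1-mediated SNAP responses, although acute TRPV1 inhibition leaves most of them. Mustard oil keeps working and so conceals the deficit.

Whether rats behave this way is unsettled, and outcomes differ across labs and agonists. Start with this pilot.

1. Prepare wildtype coverslips, knockout coverslips and, crucially, wildtype coverslips given 1 µM BCTC from three minutes before stimulation.
2. Apply 3 mM SNAP for five minutes, dividing early from late onsets at about one minute.
3. Compare peak amplitudes and responder fractions in each class.
4. On spare wildtype coverslips, verify that BCTC eliminates capsaicin responses, and test whether adding the TRPA1 blocker AP-18 at 100 µM removes the remaining SNAP signal.

If BCTC reproduces the knockout on both readouts, proceed with your genotype comparison. If it spares responses that the knockout lacks, keep it throughout the study and leave those responses out of TRPV1's share.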